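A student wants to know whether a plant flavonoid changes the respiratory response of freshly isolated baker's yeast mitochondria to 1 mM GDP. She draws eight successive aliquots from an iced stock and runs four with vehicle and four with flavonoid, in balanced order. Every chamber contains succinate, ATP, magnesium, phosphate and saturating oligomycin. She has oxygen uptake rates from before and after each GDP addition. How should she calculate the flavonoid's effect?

Average all four traces in each group, including the day's first, and compare the means.

A first trace needs separate reporting when GDP stimulates phosphorylation, because that response can be about five times later ones. Stimulation requires two steps: nucleoside diphosphate kinase converts ATP and GDP into GTP and ADP, and ATP synthase phosphorylates that ADP. Oligomycin blocks the second step, so the oversized response cannot arise here.

Each trace therefore gives a comparable difference, d = rate after GDP − baseline, which may be slightly negative. It follows that effect = mean d(flavonoid) − mean d(vehicle).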